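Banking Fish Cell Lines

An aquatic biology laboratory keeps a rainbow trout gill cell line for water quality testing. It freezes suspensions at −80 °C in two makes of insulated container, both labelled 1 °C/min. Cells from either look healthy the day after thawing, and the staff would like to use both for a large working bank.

Identically rated containers can differ about threefold in cooling time, so measure each before use. Log a probe in a vial of freezing medium, with the container normally loaded, over about four runs. Cooling from −10 to −40 °C should take about 30 minutes. If it is much quicker, add insulation and remeasure.

Next-day viability can miss injury that emerges as weak secretion, stalled growth or later death. Sensitivity varies among cells, so compare thawed and unfrozen cultures at 24 and 96 hours, and longer for slow-growing lines.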